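# Driving even an unrelated protein in fly clock cells with tim-Gal4 shifts day/night activity

In young adult male Drosophila, expressing a protein with the clock-cell driver tim-Gal4 changes how activity is divided between day and night, even when that protein has nothing to do with the clock. Routine reporters such as β-galactosidase and firefly luciferase produce the shift. Free-running period and rhythm strength, measured in constant darkness, show no detectable change, so a normal clock is no assurance that a shift is specific.

The usual design compares overexpressing flies with flies carrying only the driver or only the UAS transgene that it switches on. Neither of these parental controls makes a Gal4-driven protein, so they cannot separate what your protein does from the generic effects of driving a transgene. Your flies can differ convincingly from both controls for reasons unrelated to your protein's function, and larger samples or repeats will not remove that confound. If a catalytic mutant shares the shift, that does not settle the matter either, because it could reflect residual activity, binding functions or the same artifact.

One possible cause is that rhythmic production of a transgenic protein disturbs protein homeostasis in clock cells. Something else shared by flies carrying both transgenes, such as genetic background or extra copies of the mini-white eye-color marker, could also be responsible.

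Whichever is right, add unrelated proteins expressed with the same driver, because they expose an artifact that parental controls miss. UAS-lacZ (β-galactosidase) and UAS-luciferase both work, and each adds two genotypes: the driven line and its UAS-only control. Match genetic backgrounds where you can, and record all genotypes together. These controls reveal the artifact but do not remove it.

For each fly, calculate (D − N)/(D + N), where D and N are mean activity during the 12-hour day and the 12-hour night. Then compare your protein's shift from its parental controls directly with the corresponding shifts for the unrelated proteins. A similar shift leaves specificity unsupported, although it does not exclude a smaller specific contribution.

Whether the artifact extends to every protein, or to RNA interference, other drivers, females or other ages, isn't established, so do not assume that they are free of it. For period and rhythm strength, the usual parental controls remain reasonable. For day/night activity with tim-Gal4, expect a nonspecific shift, include unrelated proteins from the first experiment, and credit your protein only with an effect that clearly differs from theirs.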